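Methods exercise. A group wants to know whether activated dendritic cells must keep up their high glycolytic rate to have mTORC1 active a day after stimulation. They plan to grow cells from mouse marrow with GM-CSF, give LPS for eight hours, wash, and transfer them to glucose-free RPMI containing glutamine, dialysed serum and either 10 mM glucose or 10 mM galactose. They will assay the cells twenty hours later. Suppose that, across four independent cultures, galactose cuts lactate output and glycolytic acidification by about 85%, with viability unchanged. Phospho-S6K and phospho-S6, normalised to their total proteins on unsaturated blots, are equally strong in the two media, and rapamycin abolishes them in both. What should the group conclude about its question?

Galactose cut both lactate output and glycolytic acidification by about 85%, so the manipulation appears to have worked. Acidification alone can include respiratory carbon dioxide, but the lactate measurement agrees. Lactate could also fall because more pyruvate is oxidised, yet galactose enters glycolysis slowly, and diversion is unlikely to conceal a rate anywhere near the original. Dialysed serum removes the obvious source of stray glucose.

The blots report the balance of phosphate addition and removal on two proteins, so something other than mTORC1 might sustain them. RSK can phosphorylate S6, for example. However, S6K phosphorylation is also preserved, and rapamycin abolishes both signals in both media, which argues strongly against a substitute pathway or nonspecific bands.

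Phosphate left over from the first eight hours is another possibility, but these sites normally turn over far faster than twenty hours, and their rapamycin sensitivity indicates continuing input. Unsaturated blots normalised to total protein make a detection ceiling or altered abundance unlikely to be hiding a fall. Unchanged viability argues against selection of a few resistant survivors.

GM-CSF cultures contain macrophage-like cells as well as dendritic cells, so the result describes that population. Still, a large loss in one subset would need an offsetting gain elsewhere, or a negligible starting contribution, and nothing here suggests either. Glutamine oxidation and residual sugar metabolism may supply the energy and metabolites that mTORC1 needs, but that would explain how the cells manage without rapid glycolysis and would leave the inference intact.

The group should conclude that these activated cells do not need to maintain their high glycolytic rate from eight hours onward to have mTORC1 active at twenty-eight hours, as judged by S6K and S6 phosphorylation. The wording should not extend to the initial glycolytic burst or to independence from all glycolysis, since neither was tested. I am fairly confident in this reading, and it needs no further experiment.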